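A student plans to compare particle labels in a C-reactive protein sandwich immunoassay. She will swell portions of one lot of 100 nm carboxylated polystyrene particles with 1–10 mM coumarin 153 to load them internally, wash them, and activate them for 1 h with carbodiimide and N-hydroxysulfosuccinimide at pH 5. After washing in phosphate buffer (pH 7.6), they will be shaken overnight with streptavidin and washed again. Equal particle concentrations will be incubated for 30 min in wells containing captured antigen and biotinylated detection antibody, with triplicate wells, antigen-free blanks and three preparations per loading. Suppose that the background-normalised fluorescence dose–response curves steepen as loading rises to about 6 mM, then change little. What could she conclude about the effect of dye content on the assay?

Her reader responds to the number of particles bound times the brightness of each, so steeper curves could arise without brighter particles if loading increased streptavidin attachment. That would take a substantial, progressive change in the surface. Coumarin 153 is neutral, sits mainly inside the polymer and has no carboxyl or reactive amine to compete in coupling. With one particle lot, the same swelling treatment and washing before activation, such a change is unlikely. If extra dye contributed nothing, I would expect the curves to overlap.

The normalisation matters more for interpreting the plateau. Blanks contain both fixed plate background and fluorescence from nonspecifically bound particles. Once those particles dominate, extra brightness raises signal and blank together, and their ratio levels off. Saturated dye uptake or some quenching could look similar, although raw signals and blanks that keep rising above 6 mM would point to background.

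She can conclude that greater dye loading improves the assay's response, most plausibly through brighter labels, up to about 6 mM in the swelling solution, with little further benefit under these conditions. That makes about 6 mM a sensible working choice. The plateau alone does not show that dye content has peaked or that the dye is quenching.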